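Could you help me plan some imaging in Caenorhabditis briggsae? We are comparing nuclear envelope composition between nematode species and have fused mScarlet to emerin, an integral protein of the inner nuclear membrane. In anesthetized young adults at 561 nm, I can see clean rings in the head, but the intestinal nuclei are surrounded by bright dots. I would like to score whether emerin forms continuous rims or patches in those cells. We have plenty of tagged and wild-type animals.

Those dots are probably autofluorescent gut granules, and scoring live images could turn a neighboring granule into an apparent emerin patch. In C. elegans, a short treatment with very hot water removes almost all of this signal and generally preserves reporters anchored in the nuclear membrane. I cannot promise the same in C. briggsae, so begin with a pilot.

Wash adults in S medium and remove most of the liquid. Keep levamisole out, because it can elongate nuclei during fixation. Add about 1 ml of water at 95°C, then cool quickly and return the worms to S medium. Test a few seconds up to a minute, and adopt the briefest treatment that works.

Image heated and living animals of both strains in one session at unchanged settings. For wild-type intestines, (fixed − background)/(live − background) should fall well below one. Your head nuclei and any unobscured intestinal rims will show whether heating alters emerin's brightness or continuity. Avoid relying on a tagged histone as a counterlabel, because reporters inside the nucleus are poorly preserved. Measure lumen shape only in living worms.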